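Preparing a sample does not necessarily fix its composition. While it waits, starting forms can dwindle and later ones accumulate.

In a binding assay, a protein with one region deleted may be broken down during hours in chilled cell extract, possibly by the proteasome, while the intact version survives. The missing region then seems essential for binding.

In crystallography, a purified protein may slowly pair up in the refrigerator. A separation on the first day understates how much paired form can be had, so it can pay to follow the proportions until they settle. In both cases, elapsed time helps to determine the result.

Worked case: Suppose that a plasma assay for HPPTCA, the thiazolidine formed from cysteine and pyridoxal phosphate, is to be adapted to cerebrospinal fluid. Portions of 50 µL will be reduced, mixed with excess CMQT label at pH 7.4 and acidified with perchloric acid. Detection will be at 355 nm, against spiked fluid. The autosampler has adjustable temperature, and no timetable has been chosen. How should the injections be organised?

The acidified fluid corresponds to the waiting extract or protein stock, since it contains both an analyte and a reagent able to transform it. The pairing protein is the closer match, because the later form is the desirable one. The detector measures labelled HPPTCA, so suppressing the change, as one would in the binding assay, risks reporting little or none.

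In plasma, residual CMQT labels HPPTCA only gradually after acidification, probably by trapping sulfur as the ring opens. The peak needs about five hours at room temperature and then remains stable, whereas cysteine's scarcely alters. Cerebrospinal fluid may behave similarly, but its timing must be measured. Keep one spiked, acidified preparation at room temperature with its CMQT, and inject it hourly and the next day. The peak should rise and flatten. Schedule all samples and calibrators within the flat portion, and repeat the test if acidity, temperature or reagent excess changes.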